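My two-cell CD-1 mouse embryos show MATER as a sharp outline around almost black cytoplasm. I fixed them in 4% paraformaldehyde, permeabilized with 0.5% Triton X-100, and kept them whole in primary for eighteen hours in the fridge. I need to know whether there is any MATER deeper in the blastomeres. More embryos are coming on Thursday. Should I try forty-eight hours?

Go shorter. After paraformaldehyde, a long incubation can itself produce that outline, and so can an overnight wait in buffer before staining. On Thursday, fix, permeabilize, wash, and move directly into primary for one hour at room temperature. Wash, use secondary for another hour, wash again, and mount that afternoon. Expect signal throughout the cytoplasm, perhaps with a gentle apical gradient that may be real.

This does not reproduce in every lab, so leave a few embryos in buffer until Friday and stain them likewise. A stronger outline in those implicates the wait.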